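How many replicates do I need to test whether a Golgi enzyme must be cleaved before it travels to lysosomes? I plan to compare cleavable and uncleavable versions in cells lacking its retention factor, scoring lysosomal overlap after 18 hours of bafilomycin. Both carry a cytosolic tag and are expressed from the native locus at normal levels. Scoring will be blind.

Most people would ask about missorting through overexpression, but your native expression answers that.

Before counting dishes, notice that your inhibitor acts at more than one point along the route. Its effect then can't be assigned to a single step. Amyloid researchers meet this when a chaperone that blocks one source of protein clusters also neutralises clusters from another, so their origin is misread.

Bafilomycin stops acidification in the Golgi as well as lysosomes, and long exposure can leave rescued protein in the Golgi, apparently stalled. Both your versions might stay there, erasing a real difference however often you repeat the experiment.

Spend the replicates on lysosomes isolated without bafilomycin. For each version, use cells with and without the retention factor, either untreated or given E64d, leupeptin and pepstatin A for 24 hours. You need the inhibitor arm because digestion can remove the evidence of arrival. Blot for precursor, mature enzyme and the fragments that images can miss. Start with three independent preparations, and use their scatter to set the final number.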